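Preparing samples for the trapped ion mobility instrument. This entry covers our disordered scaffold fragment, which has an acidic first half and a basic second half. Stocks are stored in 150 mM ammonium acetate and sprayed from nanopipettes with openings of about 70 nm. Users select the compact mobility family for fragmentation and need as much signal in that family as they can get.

1. Exchange into about 20 mM ammonium acetate without NaCl. The stock buffer, although volatile, screens the attraction between the halves, producing extended, more highly charged ions before any analyser sees them.
2. Keep additives minimal, because every ion contributes to ionic strength, I = ½Σcᵢzᵢ² (c is concentration, z is charge). Sodium adducts will not reverse the expansion.
3. Compare the compact fraction with the stock's, summing intensity-weighted distributions over all charge states at identical gentle settings. This check matters because the supporting evidence comes from one protein.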